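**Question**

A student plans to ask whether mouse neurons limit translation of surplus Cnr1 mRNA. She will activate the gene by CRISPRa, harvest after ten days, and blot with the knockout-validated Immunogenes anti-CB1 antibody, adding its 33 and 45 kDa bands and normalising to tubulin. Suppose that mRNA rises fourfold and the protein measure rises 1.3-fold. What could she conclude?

**Model answer**

Her protein measure is a composite of two distinguishable signals. When a large part of a composite stays still, a sharp change in the remainder looks like a slight change in everything. Plant pathologists meet this when a resistance gene relieves yellowing but leaves leaf curling intact, so that an overall disease score understates the protection.

Here the dominant band could be the persistent symptom. If the faint band supplied a tenth of the control signal and quadrupled, the total would rise exactly 1.3-fold. She might then propose a translational brake to explain a product of her own arithmetic.

She therefore cannot yet conclude that translation is limited. After Cnr1 activation, this antibody's faint 45 kDa band can increase two- to fivefold with essentially no change at 33 kDa. Disappearing in a knockout does not oblige a band to follow extra transcription. Since laboratories report mixed results, she should test for this split in her own samples. She should measure each band within its linear range, compare it with the same band in controls, report both, and confirm any increase with a second antibody.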